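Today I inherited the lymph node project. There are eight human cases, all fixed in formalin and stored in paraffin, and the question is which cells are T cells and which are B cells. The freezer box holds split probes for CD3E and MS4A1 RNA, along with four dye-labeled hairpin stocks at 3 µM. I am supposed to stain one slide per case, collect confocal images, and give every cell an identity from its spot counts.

The decision that matters most is how much hairpin goes into the hybridization chain reaction. Archival tissue glows, so I want the brightness of a long incubation and would lose some by cutting it short. Yet the standard 60 nM can build nonspecific signal by morning, probably from excess hairpins lodging in tissue or opening one another. A B cell could then pass for a T cell as well. I will keep the long incubation and start from 6 nM.

That value is one lab's recommendation, and the gain has not been quantified. Before committing the cases, I will test neighboring sections at 6, 20 and 60 nM, each with its own no-probe control, plus one without hairpins for autofluorescence. The lowest concentration that maintains detection in follicles and paracortex wins.

Assuming that is 6 nM, eight slides need 800 µL. Each stock contributes 6 nM × 800 µL ÷ 3,000 nM, or 1.6 µL, leaving 793.6 µL of amplification buffer.

Once the probes are washed off, I will let the sections sit in buffer. Each hairpin gets its own tube, 90 seconds at 95 °C, and 30 minutes cooling in a dark drawer. Then I pool them in the buffer and put 100 µL under each coverslip for 12 to 16 hours, unlit and at room temperature. Next morning, the slides pass through 5× SSC with 0.1% Tween 20 for 5, 15, 15 and 5 minutes. I counterstain nuclei, add autofluorescence quencher and mount.

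An empty imaging channel will flag autofluorescent cells for removal. For the rest, I will tally spots within dilated nuclear boundaries and threshold each marker at its upper tail. The images should confirm small, round positive cells, with few carrying both markers.

If anyone later wants absolute transcript numbers, this condition is unvalidated. I would also test 60 nM for 45 to 90 minutes, falling back on integrated intensity for unresolved spots.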